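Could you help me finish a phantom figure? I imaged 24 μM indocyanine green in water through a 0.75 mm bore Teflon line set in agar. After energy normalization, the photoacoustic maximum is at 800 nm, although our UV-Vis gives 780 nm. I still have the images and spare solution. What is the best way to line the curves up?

Don't realign them yet. The dye adsorbs to Teflon (PTFE) and apparently aggregates, which can redden its spectrum by about this much and even out its bands.

Open the cross-section and look for a ring. Then rescan beside water and absorbance-matched copper and nickel sulfate in the same tubing. Multiply each background-subtracted, whole-tube spectrum by copper's UV-Vis-to-photoacoustic ratio. If the salts form filled discs and nickel matches its UV-Vis curve, a shifted dye ring implicates the container. Label that curve as affected by wall adsorption. If nickel disagrees too, investigate the instrument.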